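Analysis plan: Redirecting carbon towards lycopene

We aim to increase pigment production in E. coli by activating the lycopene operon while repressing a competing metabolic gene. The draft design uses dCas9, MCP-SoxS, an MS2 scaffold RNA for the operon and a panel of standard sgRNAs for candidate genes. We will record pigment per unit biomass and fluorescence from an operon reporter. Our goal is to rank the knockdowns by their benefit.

Before ranking, we will rebuild every knockdown guide on the activator's MS2 scaffold. Standard sgRNAs can apparently monopolise dCas9, weakening operon activation and making a useful knockdown look harmful. Each rebuilt guide will bind downstream of its gene's promoter, where SoxS recruitment should not prevent repression, and we will verify each knockdown. Because findings differ across laboratories, we will also measure the operon reporter with a nontargeting guide induced and uninduced. If induction reduces activation, we will lower guide expression and reconfirm repression before comparing pigment yields.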